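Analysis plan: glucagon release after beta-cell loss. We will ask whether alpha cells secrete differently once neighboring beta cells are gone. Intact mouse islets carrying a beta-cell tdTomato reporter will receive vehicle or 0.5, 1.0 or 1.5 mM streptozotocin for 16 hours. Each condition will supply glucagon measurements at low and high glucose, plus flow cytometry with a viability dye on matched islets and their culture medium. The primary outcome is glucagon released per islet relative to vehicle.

Streptozotocin spares non-beta cells in cultured islets only within a narrow range: expect selectivity near 1 mM but almost complete killing at 1.5 mM. Reduced glucagon could therefore simply reflect dead alpha cells. Since these doses rest on limited evidence, we will verify them locally.

For beta and non-beta cells separately, we will calculate living cells as a percentage of all cells, including dead ones, and divide by the vehicle percentage. Beads will check comparable recovery. We will interpret secretion only where beta-cell survival falls and non-beta survival remains near one.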